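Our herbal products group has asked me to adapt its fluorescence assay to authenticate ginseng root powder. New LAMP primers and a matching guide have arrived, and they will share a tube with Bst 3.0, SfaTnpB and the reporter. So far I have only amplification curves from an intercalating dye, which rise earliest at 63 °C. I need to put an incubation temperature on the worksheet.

Those dye curves reward amplicon production, and I need very little amplicon, since each activated nuclease cleaves many reporters. Keeping SfaTnpB effective comes first, and even 55 °C, which it tolerates alone, is probably too warm in the mixture. I'll try the whole reaction at two-degree intervals over 42–54 °C, comparing reporter fluorescence with blanks. If primers or polymerase suppress cleavage, I'll reduce them, then find which cooler setting reliably detects the least ginseng DNA with blanks negative. I'm expecting 46–48 °C, though that remains unproven for these primers.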